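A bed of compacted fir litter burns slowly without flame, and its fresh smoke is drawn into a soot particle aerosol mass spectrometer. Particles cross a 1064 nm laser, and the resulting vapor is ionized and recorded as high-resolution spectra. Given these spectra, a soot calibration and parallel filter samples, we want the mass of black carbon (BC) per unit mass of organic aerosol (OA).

Write each cluster's nitrate-equivalent signal as Sₙ = Bₙ + Aₙ, where Bₙ comes from incoming BC and Aₙ is laser-generated, probably by charring organics. Handle ordinary organic interference first by fixing S₁ from S₃ with the calibrant's ratio.

Both terms have identical exact masses and vanish without the laser, so neither peak fitting nor laser-off subtraction separates them. Cluster size approximately does, because Aₙ lies mainly at n ≥ 5 and peaks at n = 5.

If those larger clusters hold a fraction f of the signal, the full sum exceeds the first four by 1/(1 − f). Smoldering can bring f near 0.9, giving a factor of ten. A five-cluster sum retains the largest unwanted term. Hence we take

BC = (S₁ + S₂ + S₃ + S₄)/(RIE × CE).

Here CE is collection efficiency, and RIE is relative ionization efficiency calibrated over n = 1–4. Dividing by concurrent laser-on OA gives the ratio.

Neglecting A₁ through A₄ has only limited empirical support, and only for BC/OA. Test it against thermal-optical elemental carbon divided by 1.8 times vapor-corrected organic carbon.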